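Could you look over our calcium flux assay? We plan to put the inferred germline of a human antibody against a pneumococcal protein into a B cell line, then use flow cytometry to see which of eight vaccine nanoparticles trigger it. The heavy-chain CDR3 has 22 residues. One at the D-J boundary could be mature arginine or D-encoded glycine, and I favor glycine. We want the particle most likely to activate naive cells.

Settle that residue from repertoire data before making the line, because your readout will describe only the receptor you install. People build their own junctions, and in 30-residue loops resembling the HIV antibody PG9, a third residue beats both the mature and D-encoded options. Your antibody deserves the same check.

Revert the clear D and J positions. Write a pattern from the D motif to the anchored CDR3 end, retaining spacing, accepting germline or mature residues at mutated D sites, and allowing anything at your boundary position. Leave the V-D junction open. Run it against 22-residue loops in deep repertoires from several unexposed donors. Cord blood is useful here, since pneumococcal exposure is common.

Tally clonotypes once per donor. Install the top residue after checking that it recurs across donors and still leads with any one excluded, and note close or scanty counts as uncertain.

Expect a workable reporter, with no proven gain in immunogen quality. Triggering it doesn't guarantee recognition of other junctions, so choose your particle after retesting hits against diverse natural precursors.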